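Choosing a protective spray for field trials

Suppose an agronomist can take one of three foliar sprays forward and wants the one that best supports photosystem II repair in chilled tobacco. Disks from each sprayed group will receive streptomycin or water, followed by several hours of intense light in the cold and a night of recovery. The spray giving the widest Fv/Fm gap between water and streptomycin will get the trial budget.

The telling detail is the pairing of streptomycin with severe light stress in the cold. Under these conditions, detached tobacco leaves form zeaxanthin normally, but the drug increases photoinhibition and largely stops the later conversion back to violaxanthin. Retained zeaxanthin is associated with quenching that lowers Fv/Fm, so the widest gap need not identify the best repair. The epoxidase's nuclear origin offers no protection, since streptomycin increases loss of the enzyme after such stress.

The ranking therefore needs pigment measurements for every spray, with and without the drug. Separate disks are sampled before exposure, at its end and through 16 hours of recovery at 20°C and 10–20 µmol photons m⁻² s⁻¹. Each is darkened for five minutes, read for Fv/Fm and frozen in liquid nitrogen. Acetone extracts are centrifuged, filtered and separated by reversed-phase HPLC. The de-epoxidation state is 100 × (Z + 0.5A)/(V + A + Z), where Z is zeaxanthin, A is antheraxanthin and V is violaxanthin.

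Expect this value to fall in water and stay high in streptomycin. With that result, the agronomist should drop the gap as a repair score and choose on recovery in the water-treated disks, describing the benefit as better overall recovery.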